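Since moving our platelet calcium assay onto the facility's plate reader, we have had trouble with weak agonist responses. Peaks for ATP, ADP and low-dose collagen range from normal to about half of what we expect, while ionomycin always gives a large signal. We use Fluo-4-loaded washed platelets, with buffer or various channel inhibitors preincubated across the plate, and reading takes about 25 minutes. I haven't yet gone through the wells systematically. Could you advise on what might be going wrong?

Most likely the platelets are running down during the 25 minute read. Released nucleotides desensitise P2X1 and P2Y1, and weak collagen responses depend partly on secreted ADP. Ionomycin bypasses receptors, so it can stay large regardless.

Start by plotting the buffer-only peaks and baselines from your existing plates against read time, leaving out inhibitor wells, which may be low for good reason. Falling peaks suggest rundown. Keep the stock at room temperature with apyrase (about 0.3 U/mL for P2X1 work), and plate one or two columns at a time, with identical preincubation and calcium added shortly before reading.

A climbing baseline suggests Fluo-4 leakage, which shrinks F/F0. Shorter batches help here too. Probenecid reduces leakage but inhibits pannexin-1, so I'd avoid it in this assay.

If the scatter is unrelated to time, suspect injection or sampling. The ATP peak lasts only seconds, so read each well during injection, at least twice a second. Prime the lines fully and check mixing with a dye.

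To confirm, run a plate without inhibitors, using one ADP dose throughout, and finish with freshly plated stock. If those last wells recover, time in the plate is responsible. Include buffer controls in every batch and rotate inhibitor positions, since drift may have been mimicking inhibition.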